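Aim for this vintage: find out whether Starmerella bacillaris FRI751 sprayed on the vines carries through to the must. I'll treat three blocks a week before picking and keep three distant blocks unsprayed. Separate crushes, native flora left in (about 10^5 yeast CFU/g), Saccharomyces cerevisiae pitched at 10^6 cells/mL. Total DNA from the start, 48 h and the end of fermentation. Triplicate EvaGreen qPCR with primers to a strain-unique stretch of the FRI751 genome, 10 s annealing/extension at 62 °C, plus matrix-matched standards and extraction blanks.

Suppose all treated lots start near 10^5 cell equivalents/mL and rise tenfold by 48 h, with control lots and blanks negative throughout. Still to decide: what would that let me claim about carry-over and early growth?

Let's first ask whether we could be counting other yeasts. Native Starmerella is common on grapes, and a supposedly unique sequence might occur in unsequenced relatives. But our control lots contain native flora and the same Saccharomyces pitch, and they stay negative throughout. For cross-reaction to explain the result, we would need an abundant cross-reacting population in all three treated blocks and none of the controls. Distant blocks can differ, but that coincidence is unlikely, and the clean blanks also argue against laboratory contamination.

Next, we could be detecting dead cells from the spray. They might contribute to the starting 10^5, but dead cells cannot multiply their DNA tenfold. Release from skins or changing extraction efficiency could shift the number somewhat, though tenfold in every lot is a lot to ask with matrix-matched standards. Meanwhile, we need only about 3.3 doublings in 48 hours, which is comfortable for this yeast in young must.

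So we can claim that sprayed FRI751 carried through to the must, that at least some was alive, and that it increased about tenfold early on despite native flora and the pitch. We should report cell equivalents, since total DNA does not give the starting viable fraction or prove survival at the end of fermentation.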